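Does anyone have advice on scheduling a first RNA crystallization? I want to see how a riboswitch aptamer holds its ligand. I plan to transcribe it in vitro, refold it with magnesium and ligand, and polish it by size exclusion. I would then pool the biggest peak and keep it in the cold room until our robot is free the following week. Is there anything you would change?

Move the purification to the day you have the robot, and collect every resolved RNA peak separately.

The biggest peak tells you what is abundant, which need not be what crystallizes. There is a bacterial protein whose crystals reportedly come only from a dimer that starts as the minor species. By the same account, refrigeration builds up the dimer while the sample loses its ability to crystallize. That does not establish anything about RNA, but it is a good reason to test both of your assumptions.

Concentrate each pool in your magnesium and ligand buffer, and screen it straight away. If a dimer wins, check in the structure that pairing has not rearranged the binding pocket.

Should a useful minor peak grow in the cold, first get a reproducible hit and set fresh replicates. Hold a little of the same batch at 4 °C for three days, rerun the column, and immediately set that peak in the same condition at the same concentration. Age more only if it performs equally well. Otherwise, transcribe a new batch.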